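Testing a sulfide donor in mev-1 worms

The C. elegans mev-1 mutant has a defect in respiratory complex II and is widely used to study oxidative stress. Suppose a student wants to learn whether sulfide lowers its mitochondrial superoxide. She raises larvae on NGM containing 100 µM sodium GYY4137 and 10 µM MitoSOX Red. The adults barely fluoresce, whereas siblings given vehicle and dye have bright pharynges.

Such darkness does not demonstrate rescue, because GYY4137 can quench the probe in the plate itself. Give the donor first, wash the worms three times in M9, and only then transfer both groups to matching MitoSOX plates without donor. Pilot this sequence, as it is unvalidated. Support for the quenching is also limited, so examine it with no worms present. Compare dye plus donor against dye plus vehicle, on agar and in buffer with a superoxide source, subtracting dye-free blanks. A consistent deficit shows that dimming can occur without any change in the animal.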